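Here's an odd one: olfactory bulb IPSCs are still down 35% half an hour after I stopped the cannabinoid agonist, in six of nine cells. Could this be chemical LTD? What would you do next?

It could be, but my bet is lingering agonist, since WIN and similar lipophilic cannabinoids can stay in slices well beyond half an hour after the usual long applications. A brief WIN pulse under fast, warm perfusion can wash out within minutes, though that is uncertain in the bulb. I'd repeat the experiment and add 2 to 4 µM AM251 at the start of washout, for at least 30 minutes.

- If IPSCs recover, the receptors were still being activated.
- If they stay down, LTD is plausible, provided that AM251 given beforehand prevents the depression.
- If vehicle-only recordings fall similarly, it's rundown. Check series resistance in your existing nine cells too.

Run AM251 alone as well, because relieving tonic inhibition can mimic recovery. A sustained rise in paired-pulse ratio would support a presynaptic site but wouldn't distinguish LTD from residual drug. Use a fresh slice each time and rinse the lines with ethanol.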